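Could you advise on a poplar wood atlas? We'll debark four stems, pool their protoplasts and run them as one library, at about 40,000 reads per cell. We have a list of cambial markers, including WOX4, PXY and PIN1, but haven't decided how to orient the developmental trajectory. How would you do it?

Batch effects are the usual fear, but a single library leaves you no runs to reconcile. I'd think harder about applying a marker list to a sample largely stripped of the cells it describes, since anything else expressing those genes then comes top. Brain researchers meet such sharing when NG2, their label for myelin-cell precursors, also picks up dividing immune cells.

Your initials will mostly leave with the bark, while ray parenchyma stays and expresses all three genes. The highest cluster may therefore be an endpoint, and rooting there would invert the ray lineage. A few in situ probes could falsely reassure you, as rays adjoin the cambium.

Experience differs between labs, so check directly. Sequence microdissected rays, vessels and fibers, three replicates each, ideally from the same internodes. Identify their clusters by whole-transcriptome correlation together with shared upregulated genes. Then trace backward to separate ray and axial origins, where meristem gene sets should peak.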